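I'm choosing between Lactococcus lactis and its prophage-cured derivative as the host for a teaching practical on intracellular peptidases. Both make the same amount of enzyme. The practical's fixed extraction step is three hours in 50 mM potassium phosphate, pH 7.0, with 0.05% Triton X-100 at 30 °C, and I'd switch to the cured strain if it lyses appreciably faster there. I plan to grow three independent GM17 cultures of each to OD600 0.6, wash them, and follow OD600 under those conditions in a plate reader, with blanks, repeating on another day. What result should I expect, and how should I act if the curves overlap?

I start with what makes lactococci lyse in buffer. Washed, energy-starved cells are broken mainly by their own peptidoglycan hydrolases, especially AcmA, and dilute Triton encourages this. Both strains should retain that machinery. A prophage contributes holin and endolysin mainly after induction, which needs active synthesis, and these cells come from unstressed exponential cultures and then sit without nutrients. I therefore expect similar curves. Any spontaneous induction would, if anything, make the parent lyse faster, although curing can bring incidental changes to the wall, so measuring is reasonable.

Could overlap hide a difference that matters? It could if I were asking whether the prophage can lyse its host, since nothing here deliberately induces it. But the decision concerns three hours in this buffer at 30 °C, and the test uses exactly those conditions. A difference that appears only after induction would be of no use to the class.

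Falling turbidity is a fair measure of lysis provided the suspension stays mixed and nothing else scatters light. Triton at 0.05% is clear at 30 °C, far below its cloud point, and the blanks cover background. Settling is handled by ordinary plate shaking, and expressing each curve relative to its starting value removes small loading differences. There is no carbon source to support growth that might mask lysis. Peptidase can escape from permeabilised cells without much change in OD, but the stated criterion is lysis, and with equal enzyme content and the same detergent I have no particular reason to expect a hidden advantage for the cured strain. Three independent cultures on each of two days should reveal a difference large enough to matter in teaching.

I see little risk of this comparison leading to the wrong choice, so I would run it as planned. If the curves overlap, I would conclude that curing gives no appreciable lysis advantage in this extraction and keep the parent strain.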